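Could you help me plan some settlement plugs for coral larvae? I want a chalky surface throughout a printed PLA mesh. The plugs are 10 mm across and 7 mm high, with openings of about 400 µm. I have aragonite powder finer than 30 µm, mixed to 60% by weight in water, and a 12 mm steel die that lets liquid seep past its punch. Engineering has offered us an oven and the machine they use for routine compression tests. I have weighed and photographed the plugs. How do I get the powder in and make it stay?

The setting to insist on is a punch speed of 100–200 mm/min. Routine compression programs often run at 1–5 mm/min, which can reach your chosen force and expel water while leaving the mesh barely coated. Most likely, the seepage has time to turn the slurry into a stiff cake before it enters, even though the grains would fit easily.

Here is how I would organise the work.

1. Crush a spare plug to find its yield load, and choose a target below it. For scale, 1200 N over your bore area is about 10 MPa. You only need to remove some of the water.
2. Have the PLA's melting peak measured by calorimetry.
3. Load a plug with about 1 mL of slurry. Use displacement control at 150 mm/min all the way to the target, then stop. Rehearse on a spare, and if the force overshoots, set the trigger lower before considering a slower stroke.
4. Keep the plug buried in its compacted powder, which holds the mesh up as it softens.
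5. Heat slightly above the melting peak. For a peak of 150 °C, give it 45 minutes at 155 °C. Openings should end up near 350 µm, while an hour can take them below 300 µm.
6. Let it cool, sonicate in water for 30 minutes, and dry thoroughly.
7. Divide the weight gained by the final weight for the coating fraction, and halve the reduction in opening width for thickness. Rough guides are 6–8% and 10–30 µm.
8. Cut a plug open and threshold electron micrographs of the interior. About 60% coverage is a reasonable aim.

The speed recommendation has only preliminary backing, and your powder and die may behave differently. Before production, try a range of speeds with identical force and heating, and adopt one beyond which weight gain stops improving. If plugs later come out bare, look at the speed first.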